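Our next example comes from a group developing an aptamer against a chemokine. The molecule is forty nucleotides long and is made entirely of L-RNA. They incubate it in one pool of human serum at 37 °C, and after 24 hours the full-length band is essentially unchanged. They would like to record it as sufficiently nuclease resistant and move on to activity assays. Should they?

When would we distrust one pool and one deadline? We would do so when serum nucleases can still cut the molecule, as with ordinary 2′-modified aptamers. Their half-lives can swing more than tenfold between sera, which calls for several sera, early samples and a clinical benchmark.

But look at the material. L-RNA is the mirror image of natural RNA, and serum nucleases do not recognise it as a substrate. A donor with more of those enzymes would not change the verdict. The group can accept the result and begin its activity assays.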